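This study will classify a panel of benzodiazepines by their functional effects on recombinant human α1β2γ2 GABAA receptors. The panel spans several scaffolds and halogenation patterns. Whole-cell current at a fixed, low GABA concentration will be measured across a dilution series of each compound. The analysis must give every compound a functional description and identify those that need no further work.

Any compound that looks inactive will receive a second full curve in 3000 nM flumazenil. Certain benzodiazepines with a para halogen on the phenyl ring inhibit these receptors only when that antagonist is present, so a single curve would wrongly dismiss them.

Both curves will span 0.96 to 3000 nM, with four or more independent experiments and separate matched vehicle normalisation. Cells will meet each concentration before GABA is added at about EC10. Flumazenil, where used, will be present throughout both applications and must block a diazepam control.

The endpoint is a fall below the response to GABA plus flumazenil. To confirm one, we will record sequentially from the same cells in GABA, GABA with flumazenil, and both with 3000 nM compound, correcting for rundown against time-matched flumazenil controls. If the compound merely reverses a flumazenil-induced rise, we will repeat with an antagonist that leaves the baseline steady.

Compounds that take the current clearly beneath both preceding readings will be described as inhibiting in the presence of flumazenil. Those flat in both arms will be closed out as showing no detectable modulation in this assay.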